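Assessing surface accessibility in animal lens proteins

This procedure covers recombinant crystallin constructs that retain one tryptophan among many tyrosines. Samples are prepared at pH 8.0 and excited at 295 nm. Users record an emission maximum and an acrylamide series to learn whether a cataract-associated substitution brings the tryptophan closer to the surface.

Spectra collected this way can include ionized tyrosine, whose 340-345 nm emission resembles that of partly exposed tryptophan and survives buffer subtraction.

1. Scan tryptophan-free versions of both normal and substituted proteins under the sample conditions, because their backgrounds may differ.
2. Interpret peaks and quenching directly only if these controls barely emit, since otherwise both readings blend several sources.
3. If they emit, label the site with 7-azatryptophan and excite at 310 nm to observe it selectively.
4. Check that unlabelled samples lack the 380 nm band and labelled samples behave normally, to exclude leftover background and structural damage.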